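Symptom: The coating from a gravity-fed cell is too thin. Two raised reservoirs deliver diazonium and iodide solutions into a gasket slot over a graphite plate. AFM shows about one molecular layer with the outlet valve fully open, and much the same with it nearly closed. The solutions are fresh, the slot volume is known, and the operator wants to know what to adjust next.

Both extremes of flow can leave a monolayer, with thicker growth between them. Fast flow limits reaction time, while a trickle apparently lets byproduct iodine accumulate and consume the aryl radicals. Closing the valve further is therefore unlikely to help. Measure the total outflow and adjust it until slot volume divided by flow is roughly 0.2 seconds. That starting value is unverified for your cell, so also coat plates at one-third and three times that flow for equal times. Compare the same spot, keep the best setting, and extend the exposure.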